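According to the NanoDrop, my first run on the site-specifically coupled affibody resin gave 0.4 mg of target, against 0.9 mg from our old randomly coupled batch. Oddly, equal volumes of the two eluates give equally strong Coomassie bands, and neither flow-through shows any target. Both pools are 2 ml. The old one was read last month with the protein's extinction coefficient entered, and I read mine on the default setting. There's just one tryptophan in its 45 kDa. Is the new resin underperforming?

Probably not. The gap almost certainly comes from the NanoDrop setting, and the matching bands suggest that you recovered about the same amount from both resins.

The default assumes that an A280 of 1 means 1 mg/ml, but a protein with so little tryptophan absorbs much less than that. With one tryptophan and, say, ten tyrosines in 45 kDa, a 1 mg/ml solution would read about 0.45. Your 0.4 mg would then become roughly 0.9 mg, just like the old batch.

You can check this without another run. Get the real coefficient from last month's record or by putting the full sequence, including tags, into ProtParam. Your reading corresponds to an A280 of 0.2, so divide that by the absorbance for 1 mg/ml (listed as Abs 0.1%) and multiply by 2 ml. That is a fairly low reading, so it is also worth measuring both pools in triplicate on the same setting, each blanked against its own buffer. If they still disagree, run a twofold dilution series of each on one gel, since heavy Coomassie bands can hide a difference. If those match too, look for a raised A260 or scatter at 320 nm inflating the old pool's reading.

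What these runs can't tell you is whether the new resin is better. With no target in either flow-through, both resins apparently captured everything you offered, so the yield was limited by the load. To compare capacity, take equal small beds, around 50 µl, and load excess target with the same contact time until it clearly appears in the flow-through. Then wash, elute and compare milligrams per ml of resin, and per milligram of coupled affibody if you know it, as that is where site-specific coupling should show an advantage.

For routine preps, carry on with the new resin, and record the raw A280 alongside each concentration.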